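Profiling tank-water bacteria is supposed to reveal whether fish have been exposed to antibiotics. I read that the community can resemble controls again soon after low doses stop, possibly because water exchange removes drugs and bacteria. Labelling every later sample "disturbed" then misleads a classifier. Having been treated doesn't guarantee still showing it.

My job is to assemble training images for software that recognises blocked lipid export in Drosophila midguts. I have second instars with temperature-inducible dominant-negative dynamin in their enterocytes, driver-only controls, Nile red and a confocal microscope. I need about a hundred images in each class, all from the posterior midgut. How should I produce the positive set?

I too would be labelling by treatment, although turnover can wipe out a treatment's mark as time passes. Induced guts are my dosed tanks, and droplets are my altered community. Late images could teach the software that lean guts are positives. There is one difference: the water recovers after dosing ends, whereas these droplets fade with the block still on. Keeping the larvae warm won't preserve them.

Dynamin inhibition loads the gut within three to six hours, but droplets are strongly reduced by 24, perhaps because uptake also suffers. I'll collect positives about six hours after shifting from 18°C to 29°C, with identically shifted controls as negatives. I'll confirm loading in each batch before labelling it, and keep day-long inductions out of the positive set.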